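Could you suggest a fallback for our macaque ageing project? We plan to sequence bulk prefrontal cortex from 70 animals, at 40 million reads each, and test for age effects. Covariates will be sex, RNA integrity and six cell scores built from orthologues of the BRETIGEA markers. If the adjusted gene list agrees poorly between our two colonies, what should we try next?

Before sequencing more, look at the covariates that you infer rather than measure. Each pools many signals on the assumption that they follow one underlying quantity. When they share little, you still get a score, but it depends heavily on which signals happened to be chosen.

My first suspect would be oligodendrocyte progenitors (OPCs). In aged human cortex, their BRETIGEA markers correlate at only about 0.1, while other types reach 0.4–0.8, and their estimates are unstable. Nobody knows why, or whether macaques behave similarly. If they do, you would be claiming to control for progenitors without having measured them, though that might not explain the disagreement between colonies.

Test all six types in your animals. Find the median pairwise Pearson correlation among each type's top 100 markers, taking 0.1 as a rough warning and 0.4 as probably usable. Next, draw 50 of the top 500 markers at random, or 25 of 250 for OPCs, estimate composition, and compare 100 such runs. Refit without any type that fails both checks. If the human pattern holds, you will drop OPCs and keep the other five.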